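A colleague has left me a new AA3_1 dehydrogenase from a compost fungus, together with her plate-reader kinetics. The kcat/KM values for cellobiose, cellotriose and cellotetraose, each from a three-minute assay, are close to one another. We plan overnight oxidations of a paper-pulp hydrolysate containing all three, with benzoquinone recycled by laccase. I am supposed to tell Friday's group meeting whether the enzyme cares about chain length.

It is tempting to answer no, but her assays never gave the enzyme a choice. Longer chains can disappear first from a mixture even when the constants, and the separate time courses too, look alike. Above all, I need to watch the three sugars together under our overnight conditions.

I will run an equimolar mixture and each sugar alone, all in triplicate. My starting recipe is 5 mM of each sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate, with about 1 mU of dehydrogenase per micromole of sugar and threefold excess laccase activity. The mixture gets triple the amount of both enzymes to keep the dose per reducing end constant.

I will sample at 1, 3, 7 and 24 hours, moving those times after a pilot. Partly converted samples matter most, because finished reactions all look the same.

Every sugar and acid needs its own quadratic calibration for hydrophilic interaction chromatography with evaporative light scattering detection. I can make acid standards by complete oxidation with oligosaccharide oxidase plus catalase. For quick screening, negative-mode electrospray with ammonium chloride puts each deprotonated acid 20 m/z below its sugar's chloride adduct. Product/(product + substrate) from peak heights can substantially overstate conversion midway, so I will calibrate it against chromatography.

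Sugar plus acid must stay constant for each length, or a contaminating hydrolase could be fooling me. From the fractional conversions f, I will calculate ln(1 − fA)/ln(1 − fB) for each pair and compare it with her efficiency ratio, allowing for both errors. Simple competition keeps that value constant. If it drifts, I will test added acids, although plain competitive inhibition would slow everything equally.

The effect is unexplained and rests on largely semi-quantitative evidence from one enzyme and short chains, so ours may differ. On Friday I will say that the individual efficiencies are similar, that longer chains may still go first, and that the mixture will decide.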